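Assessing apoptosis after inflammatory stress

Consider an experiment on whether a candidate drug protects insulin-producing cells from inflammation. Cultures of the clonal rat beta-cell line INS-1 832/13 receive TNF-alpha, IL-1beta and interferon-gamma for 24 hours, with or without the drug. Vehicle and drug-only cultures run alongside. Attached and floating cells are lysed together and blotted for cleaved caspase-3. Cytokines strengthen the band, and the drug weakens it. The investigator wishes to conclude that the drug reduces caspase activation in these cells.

A blot pools the contribution of every cell in the lysate, so its interpretation depends on what the dish contained. When the material is intact islets, this cytokine mixture can kill both beta and non-beta cells. A stronger band then cannot be assigned to beta cells, and living cells of each type must be counted separately. The same need arises with streptozotocin, which loses its selectivity in cultured mouse islets after only a modest increase in dose.

Here the material is a clonal line. No second population is present to contribute to the band, and the ordinary analysis is correct.

Measure each band within the linear range of detection and divide it by total protein in its lane. Compare cytokines plus drug with cytokines alone across independent experiments, using the drug-only lane to check for an effect at baseline. A reproducible decrease supports the conclusion that the drug reduces caspase-3 activation in this line. Adding a cell-type marker would contribute nothing to that conclusion.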